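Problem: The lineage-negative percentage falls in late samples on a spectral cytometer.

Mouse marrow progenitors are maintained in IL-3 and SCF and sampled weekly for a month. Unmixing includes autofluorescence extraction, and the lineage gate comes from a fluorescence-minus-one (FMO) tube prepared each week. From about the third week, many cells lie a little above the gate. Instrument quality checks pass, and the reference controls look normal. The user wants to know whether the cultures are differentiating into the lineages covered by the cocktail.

An antibody stuck nonspecifically to a cell emits the same spectrum as one bound to its target. Unmixing cannot separate them, and an FMO lacks the antibody altogether. Older IL-3 cultures fill with mast cells, which bind antibodies in this way even after Fc block, so the FMO gate can count them as lineage-positive.

Remedy: For each age and condition, stain the complete panel, including FcεRIα, with the lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. Unmix identically and gate above this tube's dim population. Do this even if you have no heparin.

To reduce the binding, add heparin during blocking to the full stain, FMO and isotype tube. Use the smallest dose that brings isotype signal near the FMO while sparing positives in fresh marrow.

Check: Support for this remedy is qualitative, so keep a heparin-free isotype tube. The excess events should be mostly FcεRIα-positive and should diminish with heparin. If they are not, or do not, examine viability, antibody excess and unmixing.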